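Dear student,

Fill an E. coli cell with repressor, and a T7 promoter under its control still makes protein. Add more, and output stays on the same plateau, above background. Modellers who equate maximal repression with silence therefore overrate their switches, especially when polymerase is plentiful. The most that a blocker can do may fall well short of stopping the process. Now to your question.

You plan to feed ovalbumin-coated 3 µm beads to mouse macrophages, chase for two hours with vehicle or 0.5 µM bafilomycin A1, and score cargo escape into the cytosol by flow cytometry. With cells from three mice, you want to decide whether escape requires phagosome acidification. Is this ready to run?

You too are letting a heavy dose of blocker stand for absence. If some activity persists, and the response needs little, the process will look irrelevant. Your repressor is bafilomycin, and your leak is whatever acidification continues. Should that be enough for escape, your groups would match and you would wrongly report pH independence.

In dendritic cells, this dose can leave slight acidification, which is probably why escape can survive it yet be abolished by ammonium chloride. Labs disagree, and for macrophages it is only a suspicion, so add two checks before you start.

Follow pHrodo-coupled beads through the chase, comparing treated cells with their own starting signal as well as with vehicle. Then add an ammonium chloride group, at the lowest concentration that flattens that signal, keeping the base present throughout and confirming that your reporter tolerates it. Call acidification dispensable only if escape survives both treatments with neutralisation verified. From unchanged escape under bafilomycin alone, claim at most that strong acidification is not required.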